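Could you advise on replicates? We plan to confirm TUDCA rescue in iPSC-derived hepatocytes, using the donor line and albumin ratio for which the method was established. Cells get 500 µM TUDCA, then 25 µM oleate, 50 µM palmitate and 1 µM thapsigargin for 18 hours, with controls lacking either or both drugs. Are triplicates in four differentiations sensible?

Replication helps only if there is a difference to find, and in a mixed challenge one dominant ingredient can obscure protection against another. With these cells, that happens at 200 µM palmitate, where fat alone supplies much of the signal and TUDCA's benefit disappears.

Your 50 µM is within the range where rescue shows, and with the same line, albumin ratio, dose and timing, you needn't establish that range again.

Go ahead as planned. Average lipid per cell across each triplicate, count each differentiation as one replicate, and compare the thapsigargin groups with and without TUDCA as four pairs.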